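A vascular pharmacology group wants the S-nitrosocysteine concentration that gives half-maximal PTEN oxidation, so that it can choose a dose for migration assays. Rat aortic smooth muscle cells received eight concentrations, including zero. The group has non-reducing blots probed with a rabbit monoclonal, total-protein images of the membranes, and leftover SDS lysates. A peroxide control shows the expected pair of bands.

A curve fitted to oxidized/(oxidized + reduced) could put the midpoint too high. S-nitrosocysteine can generate oxidized PTEN that an antibody barely sees.

Let f be the oxidized fraction and e its relative detectability. The bands scale as ef and 1 − f, so their ratio reads ef/(ef + 1 − f), understating f when e is below one. Peroxide cannot establish e for another oxidant.

The reduced band contains no e. Divide it by lane total protein, never summed PTEN, to obtain R. With PTEN abundance constant, R is proportional to 1 − f, giving:

**Percent loss = 100 × (1 − R_dose/R_untreated).**

Fit this against concentration for the midpoint.

To verify constant abundance, remove any alkylator and split each lysate into vehicle, 20 mM ascorbate, and 20 mM DTT. Incubate for 30 minutes at 25°C in darkness, quench with non-reducing buffer containing 100 mM maleimide, and blot together. DTT should equalize all doses. No recovery with ascorbate, validated on a known S-nitrosothiol, supports a disulfide.

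Evidence covers one antibody and cell type, and band loss is uncalibrated, so call the midpoint apparent.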